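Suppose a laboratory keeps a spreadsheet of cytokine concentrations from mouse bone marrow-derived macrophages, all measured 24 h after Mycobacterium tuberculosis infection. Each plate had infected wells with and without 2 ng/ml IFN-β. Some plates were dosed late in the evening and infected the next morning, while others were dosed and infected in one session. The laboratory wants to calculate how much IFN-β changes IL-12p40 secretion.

Begin with what determines a reading. Let B be the p40 output from infection alone in a given experiment, and let t be the hours by which IFN-β precedes infection. Apart from noise, a treated well yields C(t) = B × R(t), where R is the treatment effect.

If IFN-β acted only by inducing IL-10, which inhibits IL-12, R would always be below one. That direction holds at leads of 0–2 h, and simultaneous addition leaves roughly a third of the p40. At 8–12 h, however, R exceeds one although IL-10 still rises. TNF-α also reverses, less strongly. Early exposure may prime the cells, but this is unproven.

A pooled mean therefore mixes ratios on opposite sides of one, and mostly reflects how many plates followed each schedule. The procedure follows from this.

1. Because R depends on t, sort the existing plates by lead time. Then run a series with additions 12, 8, 4, 2 and 0 h before infection.
2. To hold B constant, infect all wells together and harvest them together. Apply one washout rule throughout, so that early and continued exposure are not confounded.
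3. To cancel B, calculate R(t) = treated concentration ÷ matched untreated infected concentration. Do the same for IL-10, TNF-α and IL-1β. Expect IL-1β suppression to fade without reversing.
4. A reversal requires both directions, so confirm R(0) < 1 for p40 in the same experiment. Estimate effect sizes and the crossing point from independent repeats.
5. Removing IL-10 signaling raises B, so test its contribution by comparing ratios at each lead.
6. Receptor deletion removes endogenous signaling and corresponds to no value of t. Test it separately, expecting less p40 without added IFN-γ.

Evidence for the reversal is limited, so repeat the series for any new dose, strain or cell type. These ratios establish neither bioactive IL-12p70 production nor protection in animals.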